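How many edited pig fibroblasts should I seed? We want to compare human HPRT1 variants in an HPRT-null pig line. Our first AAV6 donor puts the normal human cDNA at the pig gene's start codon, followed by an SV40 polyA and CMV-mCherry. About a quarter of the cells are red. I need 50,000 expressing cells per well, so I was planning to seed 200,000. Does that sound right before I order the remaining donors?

**Best answer:** Hold the order until you have stained for HPRT. CMV makes mCherry whether or not the pig promoter expresses your cDNA. A downstream promoter may also suppress the native one despite the polyA, leaving plenty of red cells and almost no protein. Every variant would then look inactive. The evidence comes from one human locus, the mechanism is unconfirmed, and this layout works at some others, so check it in your cells.

1. Make a donor containing cDNA without its stop codon, P2A, mCherry, WPRE and polyA, flanked by arms of about 850 bp. Leave out CMV entirely. This is the important change, since red signal will now require translation through HPRT.
2. Stay below about 4.7 kb for the whole AAV genome, or editing may drop.
3. Try both donors in your null line, alongside healthy, unedited and donor-only cells.
4. Stain with an antibody that recognises human HPRT, and compare brightness with healthy cells it also recognises. Subtract background from the protein-positive fraction and divide by the red fraction. Only a ratio near one justifies counting by colour.
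5. For a low ratio, check integration by junction PCR or ddPCR, placing one primer beyond the homology arm. If correct insertions are common but protein is absent, abandon that design. Neither sorting nor heavier seeding will rescue it.
6. Seed 50,000 divided by the measured protein-positive fraction. Your 200,000 is right only if that fraction really is a quarter.
7. To economise on virus, titrate it without serum, beginning two hours before electroporation and returning serum about four hours after adding virus. Check that your fibroblasts tolerate this.
8. Measure HPRT activity in unsorted and red cells. Bulk rescue should roughly follow the corrected fraction.

Fibroblasts express HPRT1, so a linked reporter suits them. It would not let you select cells in which the target gene is switched off.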